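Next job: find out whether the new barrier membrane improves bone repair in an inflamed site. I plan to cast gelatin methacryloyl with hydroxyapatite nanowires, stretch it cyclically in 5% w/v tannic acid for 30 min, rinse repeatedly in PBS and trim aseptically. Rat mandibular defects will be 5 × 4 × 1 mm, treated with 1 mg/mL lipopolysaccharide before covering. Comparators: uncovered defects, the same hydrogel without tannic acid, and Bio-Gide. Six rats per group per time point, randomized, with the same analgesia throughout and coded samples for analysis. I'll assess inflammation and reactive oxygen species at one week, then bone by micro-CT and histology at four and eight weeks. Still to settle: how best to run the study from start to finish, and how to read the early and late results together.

The membrane excludes soft tissue, while tannic acid crosslinks the gelatin and scavenges reactive oxygen species. Lipopolysaccharide provokes mainly early inflammation, so week one tests its suppression and later weeks test repair.

Use 72 rats, standardize lipopolysaccharide volume and contact time, and secure membranes with equal overlap. Measure reactive oxygen species in fresh tissue, alongside cytokines and macrophage markers. Use fixed micro-CT regions and thresholds, confirming histologically that mineral is new bone rather than nanowires.

Less early inflammation followed by more bone than the comparators supports improved repair, although it does not prove that one caused the other. An advantage at four weeks alone means faster healing, while one persisting at eight suggests a sustained benefit.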